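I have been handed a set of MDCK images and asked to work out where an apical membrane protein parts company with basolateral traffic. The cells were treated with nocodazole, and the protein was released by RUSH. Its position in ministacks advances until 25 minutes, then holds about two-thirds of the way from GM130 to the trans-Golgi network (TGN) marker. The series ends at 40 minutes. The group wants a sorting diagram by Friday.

These numbers come from pooling all the light in a stack while the ER keeps supplying cargo. If one-third sits at the cis face and two-thirds in the TGN, I get this very position with nothing in between. So I cannot draw an exit arrow before the TGN yet.

My priority is a chase of an hour or more, until the ER clears. I will add galactosyltransferase and watch whether the protein moves beyond it.

I also need immunogold sections from the plateau. I will orient more than 15 stacks with GM130, recognise the TGN by its tubulovesicular shape and tabulate gold percentages by compartment. Two peaks would expose the average.

For the route, I will blot cells and medium for a soluble furin-site version. Cleaved medium and mostly intact lysate would support passage, though furin acts later too, and removing the anchor could change sorting.

Labs disagree, and the evidence is chiefly from HeLa, so I must check MDCK myself. Friday's diagram will show cis-to-trans progression, with TGN passage marked likely but untested.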